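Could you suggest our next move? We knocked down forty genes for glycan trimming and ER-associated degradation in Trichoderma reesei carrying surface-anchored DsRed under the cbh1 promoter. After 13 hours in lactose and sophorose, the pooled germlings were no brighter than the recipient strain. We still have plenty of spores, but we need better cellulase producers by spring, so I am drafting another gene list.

Retest this pool later in induction first. Those pathways probably restrict output only under heavy secretion, so germlings can conceal good clones. Pregrow pool and parent on glucose, then shake both in 2% microcrystalline cellulose for 72 hours. Digest the mycelium to protoplasts, which fit the nozzle and keep enough DsRed despite losing their walls. Sort those brighter than the parent into medium containing 1 M sorbitol, expecting about a third to live. The timing has not been optimized, so harvest later if the populations still overlap. Verify secretion in flasks.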